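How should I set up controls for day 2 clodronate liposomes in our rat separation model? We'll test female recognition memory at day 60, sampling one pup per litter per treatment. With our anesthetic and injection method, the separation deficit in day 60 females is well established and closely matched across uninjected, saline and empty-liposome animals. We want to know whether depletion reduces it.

Treating littermates as independent is a frequent fault, which your sampling avoids. A subtler issue arises whenever a vehicle acts on the suspected mediator, because the apparent effect of stress may depend on that extra stimulus. Empty liposomes can affect neonatal microglia, so a clodronate rescue might merely undo a product of stress plus dosing.

For that to hold, the deficit would have to be weaker or missing without liposomes or injection. Yours is the same size, in the same sex at the same age.

Use the ordinary empty-liposome control, then. Cross it and clodronate with both rearing conditions, run the four groups together, and test whether the separation effect shrinks with depletion.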